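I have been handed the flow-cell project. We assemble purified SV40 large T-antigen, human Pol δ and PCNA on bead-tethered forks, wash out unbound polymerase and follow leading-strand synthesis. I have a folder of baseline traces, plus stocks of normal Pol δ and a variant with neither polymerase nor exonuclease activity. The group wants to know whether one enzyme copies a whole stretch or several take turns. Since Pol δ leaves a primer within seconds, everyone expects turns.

That lifetime settles nothing, because T-antigen can hold Pol δ for minutes. Nor can I treat the variant purely as a blocker, since it might stabilize the helicase and lengthen runs. I need uninterrupted run lengths with no free polymerase, active enzyme and equally concentrated dead enzyme. Shorter runs with dead than active would suggest exchange, while equal lengthening would suggest stabilization. To claim displacement, I want runs below the washed baseline, because replacing an enzyme that has already left cannot shorten them. My conclusion will cover only the concentrations I test.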